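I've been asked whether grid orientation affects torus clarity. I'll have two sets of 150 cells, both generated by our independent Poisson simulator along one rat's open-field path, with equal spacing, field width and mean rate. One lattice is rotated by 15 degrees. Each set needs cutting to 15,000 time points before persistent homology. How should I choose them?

I'll be putting two datasets through one selection rule, and a common setting can pick the winner when the contestants do their best under different settings. That happens when recordings meet simulations. Real grid cells show their torus in the most active vectors, probably because of shared oscillations, whereas plain Poisson cells show theirs in random ones.

But that reversal needs two kinds of activity, and I have only one. The path comes from a rat, but every spike comes from the same non-oscillating generator. Rotating the lattice doesn't change how the noise arises.

So I'll use ordinary random sampling, which suits Poisson cells. I'll draw 15,000 movement vectors from each set, process them identically, repeat over about 20 simulations, and compare the scores directly.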